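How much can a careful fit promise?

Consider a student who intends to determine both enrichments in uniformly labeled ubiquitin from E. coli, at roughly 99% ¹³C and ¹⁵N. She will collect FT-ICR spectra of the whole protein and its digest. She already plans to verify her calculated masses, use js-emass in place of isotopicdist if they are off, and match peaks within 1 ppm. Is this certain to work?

It works for this protein intact and for most of its tryptic peptides, though weak ones can converge at the search boundary. Her precaution matters because isotopicdist, edited toward full enrichment, can displace peptide peaks by upwards of 5 ppm and protein peaks by upwards of 15. Whichever calculator she uses, its lightest peak at 100% must fall well within 1 ppm of the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. She should proceed with spectra calibrated to 1 ppm, favoring large, intense peptides and rejecting boundary minima.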